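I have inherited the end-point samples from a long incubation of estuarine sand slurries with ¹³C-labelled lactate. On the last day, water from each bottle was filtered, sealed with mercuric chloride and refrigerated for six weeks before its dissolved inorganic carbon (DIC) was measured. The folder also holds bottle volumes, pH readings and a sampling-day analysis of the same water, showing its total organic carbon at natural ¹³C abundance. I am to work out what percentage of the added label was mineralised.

Labelled DIC can only grow in a sealed vial if there is labelled organic carbon inside to be respired. That decides whether I need to worry about those six weeks. Mercuric chloride sometimes leaves sediment microbes alive, and with leftover lactate they could have added ¹³CO₂ in the refrigerator. In that case I would want frozen companion samples, so that I could reject vials holding more label than lactate loss allowed.

Here, though, the water's organic carbon was already at natural abundance on sampling day. That measurement covers fermentation products as well as lactate. Any survivors had no tracer left to respire, so I can do the ordinary calculation.

I will multiply each DIC concentration by the difference between its ¹³C atom fraction and the natural one, then by the bottle's water volume. Next I will add the labelled CO₂ in the headspace, estimated from pH, gas volume and solubility. Dividing by the moles of ¹³C supplied and multiplying by 100 gives the percentage mineralised, which I will report with the variation among bottles.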